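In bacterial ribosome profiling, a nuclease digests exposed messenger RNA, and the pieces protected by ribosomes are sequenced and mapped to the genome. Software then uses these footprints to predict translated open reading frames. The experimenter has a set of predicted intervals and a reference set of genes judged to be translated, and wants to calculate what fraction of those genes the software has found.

Begin with a gene of length G. It usually contains several in-frame codons that could serve as starts, and all lead to the same stop. Some callers, notably Ribo-TISH, often choose a late one in bacterial data, producing a prediction of length P much smaller than G. Stop agreement holds however small P becomes, so it cannot demonstrate recovery.

A useful test must therefore involve the shared length, S. Requiring S/G ≥ 0.7 eliminates fragments. An enormous prediction would still pass, so we also require S/P ≥ 0.7. For intervals on the same strand, these combine into:

S / max(G, P) ≥ 0.7

Sensitivity is the fraction of translated genes with at least one qualifying prediction. Add stop agreement when frame matters.

For a nested call, the ratio reduces to P/G. A fragment one tenth as long as its gene thus passes at 0.01 but fails at 0.7 and 0.9, whereas a complete call passes all three. Report all three sensitivities, and inspect the lost genes if they diverge. Geometry justifies this comparison, but 0.7 itself is only a practical choice.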